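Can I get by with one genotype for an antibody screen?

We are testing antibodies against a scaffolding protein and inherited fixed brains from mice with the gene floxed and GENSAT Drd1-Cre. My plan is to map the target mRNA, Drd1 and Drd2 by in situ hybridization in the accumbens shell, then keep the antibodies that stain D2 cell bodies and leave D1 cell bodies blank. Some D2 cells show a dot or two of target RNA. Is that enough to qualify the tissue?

No, and you could end up discarding a good antibody. That driver can strip a floxed gene's mRNA from most shell D2 neurons, so your intended positive cells may have little to detect. A dot or two proves little, since even a germline null can have about a fifth of its cells pass a one-dot cutoff.

Hybridize Cre-negative, conditional and germline-null sections in one run. Choose brightness and dot-count cutoffs from the Cre-negative and null tissue, then count with genotypes hidden. For D1 and D2 separately, enter the positive fractions into (conditional − null) / (Cre-negative − null). Your plan needs a result close to zero for D1 and close to one for D2. Also check whether the probe overlaps retained exons, and use RT-PCR across the deletion to look for shortened transcripts.

The D2 loss is not established for every allele, and the evidence concerns mRNA, so your protein needs its own check. For choosing antibodies, Cre-negative versus null tissue is the more direct comparison anyway.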